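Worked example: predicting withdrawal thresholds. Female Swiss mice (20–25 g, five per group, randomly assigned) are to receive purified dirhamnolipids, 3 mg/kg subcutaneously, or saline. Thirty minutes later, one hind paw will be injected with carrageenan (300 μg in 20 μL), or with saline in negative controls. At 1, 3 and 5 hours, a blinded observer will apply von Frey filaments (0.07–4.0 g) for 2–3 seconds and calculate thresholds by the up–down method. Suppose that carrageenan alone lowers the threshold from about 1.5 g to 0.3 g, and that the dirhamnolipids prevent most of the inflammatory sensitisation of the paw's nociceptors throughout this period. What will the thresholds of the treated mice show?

Your readout runs from filament force through the paw's sensory endings and spinal cord to a visible withdrawal, so it is worth asking whether the surfactant could interrupt that chain elsewhere. Each mouse receives only 60–75 μg. That might irritate the injection site, but after absorption, dilution and protein binding it should be far below membrane-disrupting concentrations. Numbness or weakness would have to be marked and last five hours to mimic this effect, which is unlikely at that dose. You have also supposed that sensitisation really is prevented, so any dulling would only add to the rise.

At the last step, responses become a number, which could be clipped by the filament range. Both 0.3 g and 1.5 g sit comfortably within 0.07–4.0 g, so the up–down method can bracket them.

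You should see treated thresholds well above the carrageenan-only value of 0.3 g at 1, 3 and 5 hours, at roughly 1.0–1.4 g. They will be close to, or slightly below, the negative controls at about 1.5 g, showing that most of the mechanical hypersensitivity has been prevented.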